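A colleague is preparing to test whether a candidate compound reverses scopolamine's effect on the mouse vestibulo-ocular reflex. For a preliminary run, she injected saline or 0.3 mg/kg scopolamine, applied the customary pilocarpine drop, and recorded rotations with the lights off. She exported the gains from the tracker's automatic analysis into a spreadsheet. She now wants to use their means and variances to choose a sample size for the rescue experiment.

These gains are derived from the pupil's position in video frames, and they become unreliable when the pupil is too large to outline. Her scopolamine mice are at risk because the injection blocks pilocarpine's receptors. Their variance may therefore include tracking error, and a compound that merely narrowed the pupil might appear to rescue the reflex.

She should inspect the videos and repeat the run before calculating power. Raising the pilocarpine dose would still mean fighting the blockade. Instead, every group should receive brimonidine 0.2%/timolol 0.5% plus pilocarpine at every session, so that adrenergic dilation is also reduced.

A provisional schedule is 1–2 μL of the mixture at injection, then 1–2 μL of 1–2% pilocarpine five minutes afterwards, with overflow wicked away. Recording starts some 15 minutes later and ends by minute 90. The benefit has not been quantified, so she must verify tracking herself, correct calibration for diameter, and check saline mice for sedation against pilocarpine alone. Gains that remain low with clean tracking belong in her calculation, since scopolamine does weaken the reflex.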